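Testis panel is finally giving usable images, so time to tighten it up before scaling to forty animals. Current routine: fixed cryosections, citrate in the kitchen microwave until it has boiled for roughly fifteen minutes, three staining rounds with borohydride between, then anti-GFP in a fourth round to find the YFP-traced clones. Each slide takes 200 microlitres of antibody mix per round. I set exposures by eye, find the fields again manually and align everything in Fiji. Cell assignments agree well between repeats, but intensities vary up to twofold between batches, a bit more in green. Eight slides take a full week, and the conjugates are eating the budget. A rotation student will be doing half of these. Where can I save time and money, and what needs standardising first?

Standardise retrieval and exposures first, as both could explain twofold variation. Replace the microwave with a 95 °C water bath, starting at 20 minutes, with fixed buffer volume and cooling time. Lock exposures and illumination, make borohydride fresh, and include a reference section in every batch.

YFP can survive boiling and borohydride, making clones falsely positive for green markers. This varies between labs, so check a retrieved, bleached, unstained section against identically treated YFP-negative tissue, which shows autofluorescence. If YFP persists, reserve green for it in every round.

To save money, use 50 to 80 microlitres inside a hydrophobic ring in a level, humid box, then titrate the conjugates.

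To save time, store stage positions and script the Fiji alignment. If surviving YFP marks the clones, or round three has a spare channel for anti-GFP, drop round four after confirming that clone counts match.

Have the student run one batch alongside you, then split experimental groups evenly between you.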